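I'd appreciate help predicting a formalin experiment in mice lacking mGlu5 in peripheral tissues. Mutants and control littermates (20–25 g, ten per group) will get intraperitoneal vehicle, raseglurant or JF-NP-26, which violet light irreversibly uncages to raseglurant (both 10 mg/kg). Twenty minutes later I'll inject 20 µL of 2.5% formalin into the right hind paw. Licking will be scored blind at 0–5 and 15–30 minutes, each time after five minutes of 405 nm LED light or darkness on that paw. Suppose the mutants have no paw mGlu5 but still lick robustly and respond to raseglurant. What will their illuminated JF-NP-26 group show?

I start from the mutants' response to raseglurant, which tells me that targets outside the paw, presumably spinal and brain mGlu5, can still reduce licking. The question is whether illuminating one paw releases enough drug to reach them.

Uncaging grew up in cells and slices, where the effect stays local because escaping product is diluted into a large bath. A paw is perfused, the uncaging is irreversible, and raseglurant enters the brain. Some will certainly escape, so I need to know whether the rest of the mouse is a large enough bath.

A hind paw is roughly 0.5–1% of body mass. Blood also brings fresh precursor through the beam, at a rough 0.02–0.1 mL per minute allowing for inflammation, or 0.2–1 mL over both exposures. That is a sizeable share of the blood, but after twenty minutes most of a lipophilic compound should be outside the circulation. Assuming a distribution volume of at least 20 mL, only a few percent of the dose encounters the light. Only part of that will be converted, because skin scatters 405 nm light and haemoglobin absorbs it strongly. The cage also roughly doubles the molecular weight, so the whole injection holds only about 5 mg/kg of raseglurant. My rough estimate is therefore a systemic dose around 0.1 mg/kg or less, a hundredth of your positive control. Substantial central analgesia would require unusual potency or much wider illumination.

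I also wonder whether LED warming or restraint could change licking, but your illuminated vehicle group covers that, provided handling is matched.

I expect illuminated JF-NP-26 mutants to lick about as much as illuminated vehicle mutants and dark JF-NP-26 mutants in both phases. Raseglurant should still work in both genotypes, while illuminated JF-NP-26 should work in control littermates to the extent that paw mGlu5 drives licking. If the mutants unexpectedly respond, illuminating the opposite paw would test for systemic spread.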